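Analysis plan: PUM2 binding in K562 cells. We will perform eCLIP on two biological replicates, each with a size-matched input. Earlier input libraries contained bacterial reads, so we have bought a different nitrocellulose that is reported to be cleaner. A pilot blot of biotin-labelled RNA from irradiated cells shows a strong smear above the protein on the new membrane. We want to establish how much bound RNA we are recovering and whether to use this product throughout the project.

We will immunoprecipitate PUM2 from equal amounts of irradiated and unirradiated cells and split each biotin-labelled pair across both membranes. The pilot smear alone could overstate recovery, because nitrocellulose can hold RNA that was never crosslinked. This often accounts for around a tenth of the signal and occasionally a fifth or more. A product carrying less RNA of its own may hold more of ours. Few products have been characterized, so we will measure this ourselves.

At one unsaturated exposure, we will quantify the intended excision region, subtract local background, and calculate R = irradiated signal / unirradiated signal. We will report 1/R as the approximate UV-independent share. An R below about five will prompt investigation. A control smear that fades on the other product implicates the membrane, whereas two weak lanes suggest poor crosslinking or recovery. Foreign input reads will be counted separately.

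Visible retention usually changes enrichment profiles little. Before rejecting either product, we will therefore sequence from both and compare fold-enrichment over input, significant peaks, and repetitive and abundant RNA families, using replicate agreement as our benchmark.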